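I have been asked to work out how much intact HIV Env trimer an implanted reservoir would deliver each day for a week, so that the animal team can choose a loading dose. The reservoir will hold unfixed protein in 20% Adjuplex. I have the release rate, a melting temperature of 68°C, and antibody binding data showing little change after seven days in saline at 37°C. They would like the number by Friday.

Daily delivery is the mass released multiplied by the fraction still intact, so everything rests on that fraction. I could shave a little off the saline figure, but Adjuplex is carbomer-lecithin, which can leave even thermostable trimers with no detectable binding within three days at 37°C. Apex and CD4-binding-site signals go together. My working estimate for days three to seven is therefore zero, and extra loading is unlikely to rescue it.

That expectation rests on a few trimers in vitro, so I will incubate our actual mixture and sample at 0, 2, 6, 12, 24, 48 and 72 hours. For each site I will calculate 100 × response / untreated starting response, within the linear range, and run native gels alongside.

If the loss is that fast, I will propose saponin complexes, where I would budget for about half remaining at a week, or glutaraldehyde-fixed trimer. Either needs its own time course before I name a dose. None of this tells me whether the animals would respond to the original formulation.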